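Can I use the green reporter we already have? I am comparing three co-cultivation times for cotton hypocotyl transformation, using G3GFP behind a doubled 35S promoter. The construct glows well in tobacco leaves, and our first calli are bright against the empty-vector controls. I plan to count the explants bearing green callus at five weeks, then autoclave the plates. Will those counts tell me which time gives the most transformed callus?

Best answer: Yes, count them as planned. The choice of green variant matters when cotton callus goes on to form somatic embryos. G3GFP turns pale at that point, while sfGFP and Clover stay bright with the same vector and promoter, so anyone scoring embryos must validate the reporter after differentiation. Your plates are discarded at five weeks, while the tissue is still callus, and G3GFP is strong there. Keep the imaging settings fixed, score against your empty-vector controls, and compare the fraction of positive explants across replicate plates. You have no reason to reclone.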